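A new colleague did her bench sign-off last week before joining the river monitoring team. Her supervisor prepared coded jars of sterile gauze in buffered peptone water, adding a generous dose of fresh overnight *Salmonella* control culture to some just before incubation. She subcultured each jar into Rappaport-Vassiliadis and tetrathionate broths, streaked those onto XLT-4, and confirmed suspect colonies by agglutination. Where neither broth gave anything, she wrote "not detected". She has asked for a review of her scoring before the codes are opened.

Her scoring is appropriate for this panel. The entry worth a second look is "not detected" after two negative broths, because that would be premature for a swab from the river. With surface water, both broths can miss *Salmonella* that grows when the pre-enrichment is streaked straight onto XLT-4. Stress from time in the water is the suspected reason, although it has not been demonstrated.

Her jars, however, received plenty of freshly grown control cells, placed directly into a mild medium. Those cells were never exposed to river water, and they are the kind that properly prepared broths recover reliably. If a spiked jar came out negative, the things to investigate would be the transfer, the labels, the media and the incubator, which is what a sign-off is meant to examine.

She should submit the sheet as written. The supervisor can open the codes, compare each call with the key, and pass her if all spiked jars are positive and all unspiked jars are negative. The exercise needs no extra plates.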